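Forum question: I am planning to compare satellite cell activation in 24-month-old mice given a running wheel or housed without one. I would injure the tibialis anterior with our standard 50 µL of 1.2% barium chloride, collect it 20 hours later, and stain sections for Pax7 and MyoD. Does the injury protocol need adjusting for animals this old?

Best answer: Pilot a smaller injection first. In young adult mouse tibialis anterior, 50 µL leaves far fewer detectable satellite cells at 18 hours than 10 µL, which itself costs about half. You could be scoring activation in a small remnant. For old mice, compare 50 µL, 10 µL and uninjured muscle at 20 hours. Count Pax7-positive cells per fibre within damaged regions, since spared patches flatter the smaller injection. If the counts match, take the more uniform injury and judge depletion against uninjured muscle. If 10 µL retains more and injures enough tissue, use it.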